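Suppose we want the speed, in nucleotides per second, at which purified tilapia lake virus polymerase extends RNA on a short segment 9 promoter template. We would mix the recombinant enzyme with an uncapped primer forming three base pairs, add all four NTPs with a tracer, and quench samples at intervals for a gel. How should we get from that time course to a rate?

Apparent speed is the gain in product length divided by the time elapsed, so it exists only for primers that get extended. With this enzyme, the uncapped three-match primer yields no visible product in all four NTPs, despite extending weakly in ATP and UTP. Blank lanes would therefore tell you nothing about speed. A two-match primer extends in both mixes. That difference is known only qualitatively, for one primer pair, so confirm it side by side. Then run the time course with two matches, and take the slope of length against time before products reach the template's end.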